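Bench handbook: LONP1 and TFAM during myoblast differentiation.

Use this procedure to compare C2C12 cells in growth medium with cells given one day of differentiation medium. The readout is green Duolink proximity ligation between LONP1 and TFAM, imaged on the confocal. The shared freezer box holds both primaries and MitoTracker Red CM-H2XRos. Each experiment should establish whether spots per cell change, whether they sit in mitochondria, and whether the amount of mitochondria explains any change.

1. Keep MitoTracker off every coverslip you will count, including negative controls. Preloading can lower spot numbers, and potential-dependent uptake may make the loss unequal between conditions.

2. Seed parallel coverslips for each condition and load these alive with 500 nM dye for 30 minutes. They supply location and mitochondrial volume.

3. Fix both sets in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, perform the assay together and mount with DAPI. Shared processing keeps them comparable.

4. Project whole-cell stacks of unstained cells, apply one threshold based on primary-omission controls, and divide spots by nuclei. Stacks capture spots at every depth.

5. Judge overlap in single planes of stained cells, because projections create false overlap.

6. If mitochondrial content changes, also report mean unstained count divided by mean content, since extra mitochondria can add spots. Measure content by immunofluorescence on additional coverslips if membrane potential differs.

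7. Before ever merging the sets, measure the loss in each condition as 1 − (stained ÷ unstained spots per cell), with identical imaging. Evidence on its size is lacking, so merge only if it is similar across conditions and small relative to your effect.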